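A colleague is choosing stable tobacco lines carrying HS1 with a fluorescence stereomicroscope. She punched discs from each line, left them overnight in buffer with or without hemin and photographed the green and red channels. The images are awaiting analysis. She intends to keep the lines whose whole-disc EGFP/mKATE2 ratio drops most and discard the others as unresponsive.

That rule could eliminate good lines. Without surfactant, hemin may not register even in the cytosol, probably because little gets inside.

She should retest using the plants' own pathway. A day in darkness on 0.5–2 mM 5-aminolevulinic acid (20 mM Tris, pH 7.4) raises heme and lowers the ratio. A day on 125–500 µM gabaculine does the reverse. Keep lines that move both ways against mocks, judging cytosolic, plastid or mitochondrial sensors, since nuclei barely react. Reports are inconsistent across labs, so she should check hemin in parallel.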